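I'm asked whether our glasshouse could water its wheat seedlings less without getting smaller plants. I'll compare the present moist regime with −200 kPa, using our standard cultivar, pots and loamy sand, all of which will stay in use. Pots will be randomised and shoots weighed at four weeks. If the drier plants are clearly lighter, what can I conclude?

This treatment changes more than one thing, which normally makes blame hard to assign. Drying can take loamy sand from about 0.3 to 1 MPa resistance, and 0.75 MPa reduces wheat leaves and tillers by itself. That's why a cultivar screen can mistake sensitivity to impedance for sensitivity to water shortage.

But that error needs a claim about the route, and I'm only asked for the total effect. Our soil may well harden, and it would harden equally in routine use, so that belongs in the answer.

I'll run the comparison as planned. If shoots are lighter, I'll conclude that this regime costs us growth, and report the percentage loss with its confidence interval.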